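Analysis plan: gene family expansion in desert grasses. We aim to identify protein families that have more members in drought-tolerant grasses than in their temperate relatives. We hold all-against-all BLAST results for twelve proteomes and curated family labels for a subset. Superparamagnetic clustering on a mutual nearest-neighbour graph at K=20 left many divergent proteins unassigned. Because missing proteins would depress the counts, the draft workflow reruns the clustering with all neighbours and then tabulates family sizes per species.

Counts taken from that rerun could show expansions that are really misassignments. A larger K also gives established families new edges, which probably blur their boundaries. Most added errors can then fall on proteins that were already clustered, while the newcomers are largely placed correctly. Filtering out weak newcomers would leave that damage in the table. We will therefore build families in stages.

1. We will discard pairs with E-values above 0.1 and set d = −1/log10(E).
2. We will cluster at K=2 with 20 spin states, heating from near zero until everything melts. Each temperature step of 0.01 will run for 200 iterations from the preceding configuration. Neighbours with spin correlation above 0.5 will be linked, and we will confirm that finer steps change little.
3. At any temperature, we will collect leaves, meaning clusters that melt without splitting into two or more subclusters of at least three members.
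4. We will freeze each leaf and replace it with the member whose summed distance to the others is smallest. This protects established families.
5. We will cluster representatives and unassigned proteins at K=6, repeating at 20, 64 and all neighbours. Representatives will be scored by their earliest assignment.

For validation, clusters with at least four annotated members will take the label shared by at least half of them. From true positives, false positives and false negatives, we will calculate error as (FP+FN)/(TP+FN). We will compare error and coverage with fixed-K runs at every stage, report sensitivity with and without unclustered proteins as misses, and stop when additions become too unreliable for counting.

Evidence on where added errors fall is limited, so we will score shared, gained and lost proteins separately between the fixed-K runs. Freezing retains early mistakes, and whole proteomes may gain coverage without gaining accuracy. Species counts will follow these checks.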